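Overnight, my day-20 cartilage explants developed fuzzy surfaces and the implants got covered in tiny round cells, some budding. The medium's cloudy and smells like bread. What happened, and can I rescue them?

This is almost certainly yeast contamination, given the budding cells, overnight cloudiness and bread smell. I would discard the affected cultures. Antifungals often only suppress yeast lodged in tissue and porous implants, and both infection and treatment would compromise your results.

Photograph them and fix any useful samples, since histology may still show how far colonization had progressed. At 400x, oval budding cells about 3 to 6 µm across are confirmation enough. Treat liquids with fresh 10% bleach for 30 minutes and autoclave unbleached solids. Clean the hood and water bath, decontaminate the incubator and its pan, and discard opened medium and supplements.

At day 20, a recent feed is likelier than harvest to be the source. Scattered wells suggest handling, whereas every culture fed from one bottle points to that reagent. Quarantine clear plates, feed them last, and incubate some spent medium in Sabouraud broth for a week. Remember that penicillin and streptomycin do nothing against yeast.

If a sample is irreplaceable, wash it repeatedly in PBS, replate it separately and try amphotericin B at 2.5 µg/mL for about a week, then check for regrowth over two drug-free weeks. Treat its data as exploratory.

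For the restart, use single-feed medium aliquots and spread each group across several plates.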